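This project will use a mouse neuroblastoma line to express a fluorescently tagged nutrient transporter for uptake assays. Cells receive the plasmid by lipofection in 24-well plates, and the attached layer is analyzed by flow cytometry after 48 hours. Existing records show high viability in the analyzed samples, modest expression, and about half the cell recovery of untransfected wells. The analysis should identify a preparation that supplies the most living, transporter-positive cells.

High viability alongside halved recovery suggests that dying cells detached before sampling. Lipofection can cause extensive caspase-dependent apoptosis even in serum-containing medium without antibiotics, and ranking conditions by attached cells alone would miss it. We will therefore test caspase inhibition, which can increase survival and the proportion expressing the plasmid together.

**Treatment.** The pan-caspase inhibitor Q-VD-OPh will be dissolved at 50 mM in DMSO. Wells holding 500 µL of complete medium will receive 1 µL, producing 100 µM, 20 minutes before the complexes. The inhibitor will stay in during transfection and for the full 48 hours, and any medium replacement will contain it.

**Groups.** Triplicate transfections will receive 0, 10, 30, or 100 µM, all with 0.2% DMSO and identical amounts of DNA and lipid. Untransfected wells will define baseline survival and background fluorescence.

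**Collection.** Each well's medium, rinse, and trypsinized layer will be pooled. We will take an absolute cell count and measure dye exclusion and tag fluorescence.

**Primary outcome.** Yield will equal total cells × viable fraction × tag-positive fraction of viable cells. We will report each component and the variation between wells.

**Mechanism.** Parallel samples will be examined for PARP cleavage or sub-G1 DNA content. A decrease relative to the DMSO transfections will indicate that apoptosis was blocked.

**Decision.** We will adopt the lowest concentration that achieves the full improvement in yield. If none helps, we will omit the drug and examine caspase-independent death or slowed growth. Cultures needed beyond 48 hours will be washed twice and moved into ordinary medium.

**Limitations.** The approach rests on narrow evidence from human cancer cells, so this comparison must establish whether it works in our mouse line. Effects on long-term growth are unknown. Because rescued cells may remain stressed, we will check uptake per expressing cell with and without treatment, and we will exclude treated cultures from work on caspase-dependent processes.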